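Dear student,

Conditions chosen to alter one chemical group often reach another, and a convenient readout may conceal it. Maleimide dyes, for example, are meant to label a protein's cysteine. If that site is blocked, long incubation puts dye on amines instead. The protein still glows and can respond in binding assays, so the wrong product passes inspection.

Keep that in mind for your experiment.

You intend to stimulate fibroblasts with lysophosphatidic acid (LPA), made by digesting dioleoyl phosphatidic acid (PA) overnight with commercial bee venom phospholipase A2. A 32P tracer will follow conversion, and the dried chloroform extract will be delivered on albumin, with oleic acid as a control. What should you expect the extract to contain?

Your long digestion, like the long labelling, leaves time for secondary chemistry, and your tracer offers the same incomplete reassurance as the glow. You could overstate the dose and credit LPA with another lipid's effects.

Expect LPA, oleic acid and possibly monoolein. Here the second reaction probably comes from a contaminant, a phosphatase that strips LPA of its labelled phosphate. Even with all PA gone and one radioactive spot, yield and purity remain unproved.

Stain a neutral-lipid plate with primuline, including a monoolein standard. If monoolein accumulates, shorten the digestion or try purer enzyme. Since oleic acid cannot control for it, isolate the LPA by preparative TLC and assay its phosphate before dosing cells.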